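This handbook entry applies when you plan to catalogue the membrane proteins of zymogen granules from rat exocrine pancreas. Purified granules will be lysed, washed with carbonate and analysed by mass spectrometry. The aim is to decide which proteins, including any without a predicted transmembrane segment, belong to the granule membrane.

1. Blot the washed pellet beside unextracted granules before submitting anything. Carbonate leaves some luminal β-casein with rat mammary membranes, and the residue can float, so other cargo-rich organelles deserve checking.
2. Probe for amylase, trypsinogen and the membrane protein VAMP8. These suit granules better than the ER markers PDI and calnexin. If both enzymes vanish and VAMP8 stays, keep carbonate, because it has cleared the contents.
3. If cargo persists, try the mammary recipe, whose benefit in pancreas remains to be shown. Treat 100 µg of protein for 30 minutes at 4°C in 250 µl of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin, with protease inhibitors.
4. Pellet at 110,000 g for 1 hour, wash, and float through sucrose to separate membranes from dense material.
5. Repeat the blot, since flotation alone does not demonstrate clearance. Submit the floated fractions that retain VAMP8 and lack both enzymes.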